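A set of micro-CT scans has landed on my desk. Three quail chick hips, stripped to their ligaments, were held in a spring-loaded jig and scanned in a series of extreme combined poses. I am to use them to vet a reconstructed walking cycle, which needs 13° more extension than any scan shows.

Sharp images only tell me where the jig put these particular hips. Living joints can travel beyond the range of a few dissected ones, so 13° alone won't disqualify the cycle. I'll compare it with the spread of the three extension maxima. If it is comparable, and the bones neither overlap nor disarticulate, I'll report the excess and call the gait unconfirmed but not excluded. I have no established tolerance for chicks. The real test is whether X-ray video of walking chicks shows these poses through the stride.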